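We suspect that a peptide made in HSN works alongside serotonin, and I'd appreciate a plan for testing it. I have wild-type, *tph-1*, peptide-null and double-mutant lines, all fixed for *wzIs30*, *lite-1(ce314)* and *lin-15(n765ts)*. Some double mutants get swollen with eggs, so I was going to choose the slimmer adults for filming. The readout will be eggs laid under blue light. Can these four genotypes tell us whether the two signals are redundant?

Start by mating males from each line to hermaphrodites that are genetically the same except for lacking *wzIs30*, and film their heterozygous offspring. In homozygotes, the insertion itself leaves some HSNs malformed. Should your double mutant be especially prone to this, it would imitate redundancy, however well the backgrounds match. Choosing slim adults is no remedy, since the mutations may also cause retention and you would discard the most affected animals.

Genotype all eight parental strains. From each cross, collect late L4 hermaphrodites showing YFP, which proves they had a transgenic father. Hold them for 24 hours with or without all-trans retinal, then illuminate roughly 20 per group for 60 seconds. Report counts, time to the first egg and the fraction that never lay. Remake the crosses for every repeat.

Look at HSN cell bodies, processes and vulval synapses in all four genotypes, because the evidence on this damage is only qualitative. With normal anatomy, expect *tph-1* alone to respond almost fully. A double mutant far worse than the singles predict would then support redundancy.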